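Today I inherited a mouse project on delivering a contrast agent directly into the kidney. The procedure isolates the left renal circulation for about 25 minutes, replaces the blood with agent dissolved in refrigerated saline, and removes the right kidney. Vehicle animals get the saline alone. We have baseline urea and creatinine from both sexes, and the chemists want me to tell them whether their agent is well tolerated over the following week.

I cannot treat this vehicle as harmless just because it is cold. In male rats, a cold saline flush can turn a mild half hour of ischemia into injury lasting through day 5. If mice respond likewise, two damaged groups could look alike, and I might wrongly pass the agent.

The carrier is my biggest decision. Saline appears about as harmful at 15 °C as at 4 °C, whereas a preservation solution such as HTK causes less damage and performs best at 4 °C. I will start with cold HTK, provided the agent is stable in it.

However, labs disagree about the rat effect, and it may not carry over to mice or females. Before adding any agent, I will compare both carriers at both temperatures against clamping alone and unflushed vessel repair, matching ischemia times and including shams. I will follow creatinine and urea on days 1, 3 and 5, score necrosis especially on days 3–5, and test two-sided within each sex. Then I will test the agent in whichever carrier injures least.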